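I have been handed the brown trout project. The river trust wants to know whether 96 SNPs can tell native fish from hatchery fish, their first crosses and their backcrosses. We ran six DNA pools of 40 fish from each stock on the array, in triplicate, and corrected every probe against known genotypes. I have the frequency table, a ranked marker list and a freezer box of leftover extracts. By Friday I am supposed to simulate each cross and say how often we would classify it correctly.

Each frequency in my table comes from a ratio of two signals in mixed DNA. A scarce allele may go undetected, and out-of-range estimates get clipped to 0 or 1. Together with random noise, that could raise Fst even after probe correction, making my simulated backcrosses too easy to recognise. Spare pools would share the fault.

So I need individual genotypes for some pooled fish, preferably ones outside the calibration set. Calculating Fst both ways against the same comparison stock, genome-wide and for my panel, will give me the inflation.

Then I will replace 0 and 1 with 0.025 and 0.975, revising these once I see which alleles the pools missed. For every frequency f in both stocks, I will draw from Beta(200f, 200(1 − f)) and keep the first value closer than f to the other stock's frequency. Panel Fst should drop by at least the inflation, or I lower the 200.

I will simulate from those values, and repeat with stocks unused in ranking markers. This is a lightly tested precaution, so I cannot call the adjusted frequencies unbiased.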